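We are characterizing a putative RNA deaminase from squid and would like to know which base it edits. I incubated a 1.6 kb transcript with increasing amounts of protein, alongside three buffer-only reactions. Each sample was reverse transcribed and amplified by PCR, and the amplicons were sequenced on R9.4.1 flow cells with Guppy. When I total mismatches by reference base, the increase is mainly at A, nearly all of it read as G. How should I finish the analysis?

Keep your totals by reference base, and report adenosine as the apparent target. Such totals can mislead when modified RNA itself passes through an R9.4.1 pore and is called by Guppy. In that setting, extra errors can collect at uridine even when cytidine carries the modification, so identifying the base requires ranking individual positions against controls. Your pores read PCR products made from ordinary nucleotides. No RNA modification remained to disturb the current, and the edits had become real sequence differences.

Orient all reads to the transcript strand, trim the primers, and apply the same quality filters throughout. For each reference base, divide total mismatches by total matches plus mismatches, then subtract the mean buffer-only value. This accounts for background from copying and sequencing. Split the result into the twelve substitution types and plot each against protein amount, showing the spread among controls.

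An A-to-G increase that follows dose and clearly exceeds that spread supports conversion of adenosine to inosine, which pairs with C during reverse transcription and therefore appears as G.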